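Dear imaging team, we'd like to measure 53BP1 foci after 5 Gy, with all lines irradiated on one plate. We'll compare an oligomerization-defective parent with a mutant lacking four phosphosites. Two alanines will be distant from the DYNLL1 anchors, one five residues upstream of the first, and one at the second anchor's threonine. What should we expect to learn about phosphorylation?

Sharing a plate takes care of dose differences between runs. However, your substitutions enter a partner's binding region, and an edit that disables two things makes the chosen one look unduly important. Replacing a cysteine in the enzyme AMPK can likewise mislead, because a phosphate supporting drug binding also disappears, possibly through lost oxidation.

Your additional loss is DYNLL1 binding. Expect very few foci in this backbone, whether or not phosphorylation matters.

DYNLL1 holds more than its anchor. The upstream substitution weakens binding, probably directly, and the threonine change weakens it further. Please send a main construct with only the distant changes, preserving both anchors, at least five residues before each and a few after. Add the other two substitutions as separate single and double mutants, plus an anchor-disabled control, and measure binding alongside our imaging.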